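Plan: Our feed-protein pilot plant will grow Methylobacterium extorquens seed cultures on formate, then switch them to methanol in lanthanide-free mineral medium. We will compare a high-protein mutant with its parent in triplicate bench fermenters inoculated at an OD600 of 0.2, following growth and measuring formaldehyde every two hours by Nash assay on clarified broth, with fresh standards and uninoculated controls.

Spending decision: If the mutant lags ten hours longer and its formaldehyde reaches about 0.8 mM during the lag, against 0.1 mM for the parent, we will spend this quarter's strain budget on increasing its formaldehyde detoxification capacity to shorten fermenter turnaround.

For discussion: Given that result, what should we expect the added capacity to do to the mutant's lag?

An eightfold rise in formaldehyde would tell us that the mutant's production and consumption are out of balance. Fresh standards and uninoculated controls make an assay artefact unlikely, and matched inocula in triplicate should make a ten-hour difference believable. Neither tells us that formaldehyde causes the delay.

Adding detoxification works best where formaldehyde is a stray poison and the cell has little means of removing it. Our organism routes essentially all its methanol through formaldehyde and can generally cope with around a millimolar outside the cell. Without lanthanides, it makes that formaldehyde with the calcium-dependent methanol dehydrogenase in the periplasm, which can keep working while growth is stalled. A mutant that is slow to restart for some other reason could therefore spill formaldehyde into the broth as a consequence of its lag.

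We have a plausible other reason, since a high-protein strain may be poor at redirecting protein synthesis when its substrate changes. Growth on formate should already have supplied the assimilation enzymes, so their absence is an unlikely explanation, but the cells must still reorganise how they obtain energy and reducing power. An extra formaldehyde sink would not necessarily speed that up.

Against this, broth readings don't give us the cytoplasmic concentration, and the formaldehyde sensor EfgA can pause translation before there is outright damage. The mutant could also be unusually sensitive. So the question for the budget is whether the mutant actually holds more formaldehyde than its parent. At this density the cells occupy a tiny fraction of the culture, and the broth records what they have released over hours. They could be accumulating a damaging amount and spilling the excess. They could also be shedding it so readily that they stay healthy but run short of carbon. Detoxification has an obvious target only in the first case, so the Nash result alone supports no forecast for the lag.

We should defer the spending and measure formaldehyde in promptly lysed pellets from both strains, normalised to cell volume, with colony counts alongside. Sampling should span the whole lag, since an internal peak could pass before the broth peaks, and we should allow for medium trapped in each pellet. If the mutant runs higher inside and loses viability, added capacity is worth funding. If it matches the parent on both measures, we should expect little gain and investigate why it loses carbon.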